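A water engineer naturally assumes that a Legionella test confirmed at the tank can be trusted at the tap. Yet a different bacterium living in that tap can turn the culture wells the same brown, week after week, and mimic a hot spot.

A heart researcher likewise expects smooth muscle actin to identify activated fibroblasts, as in mammals. In surgically injured zebrafish hearts with regeneration chemically blocked, the extra stained cells lack a fibroblast reporter. The biology differs, but both people have carried an identification beyond where it was checked.

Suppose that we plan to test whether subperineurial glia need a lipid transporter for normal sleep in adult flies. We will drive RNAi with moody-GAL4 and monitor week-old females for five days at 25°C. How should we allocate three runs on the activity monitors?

Three identical runs would all trust one identifier, like three samples from that tap. Any other cells it reaches would have their effects booked to subperineurial glia. We have grounds for suspicion: in the larval brain 24 hours after hatching, moody-GAL4 labels most subperineurial glia but also almost half of the neuropil glia. Adults may differ.

Before the first run, therefore, cross to a nuclear reporter and stain identically reared, week-old female brains for Repo. Identify glia by position and shape, and count the labelled fraction of each subtype. If another population is substantially labelled, give the last run to a knockdown that excludes it with GAL80.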